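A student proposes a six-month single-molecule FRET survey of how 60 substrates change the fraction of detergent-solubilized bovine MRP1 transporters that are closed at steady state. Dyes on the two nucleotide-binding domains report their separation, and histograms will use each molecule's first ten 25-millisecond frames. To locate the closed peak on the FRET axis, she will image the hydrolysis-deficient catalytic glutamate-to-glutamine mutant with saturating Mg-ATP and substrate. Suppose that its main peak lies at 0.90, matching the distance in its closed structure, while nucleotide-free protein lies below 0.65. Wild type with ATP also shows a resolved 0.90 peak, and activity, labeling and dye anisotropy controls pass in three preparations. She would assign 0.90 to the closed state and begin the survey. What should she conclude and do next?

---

What could make 0.90 the wrong marker for closure? The mutant is trapped with ATP bound, whereas cycling wild type may spend much of its closed time after hydrolysis. Those states could have the same domain separation, so the peak cannot identify the nucleotide or the rate-limiting step. But she is asking what fraction is closed, and both belong in that count. The ambiguity does not hurt her question.

Might the mutation create a conformation that normal protein never visits? Wild type with ATP has a resolved peak at the same position, the distance matches the closed structure, and nucleotide-free protein sits well below it. A stuck dye or a damaged subpopulation could mimic high FRET, but should probably appear without nucleotide too, and the anisotropy, labeling and activity controls pass in three preparations. I can drop those explanations.

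I also know that substrate binding can draw the two halves of MRP1 closer without fully joining the nucleotide-binding domains. That could put intermediates between the open and closed peaks. However, her reference was measured with substrate present, and the wild-type peak is resolved. Nothing here suggests that partial narrowing is being counted as closure, and a substrate that shifted the distribution would show up in the histograms she is already collecting.

The short window deserves a thought, since 250 milliseconds may be much less than one transport cycle. That would ruin dwell-time measurements, but snapshots of many molecules at steady state estimate occupancy without any molecule completing a cycle. Taking the same early frames from each also limits bleaching bias and prevents long-lived traces from dominating. Exchange much faster than a frame would blur the states together, which the distinct peak argues against.

Detergent may shift the equilibrium relative to a membrane, but solubilized protein is her stated subject.

I find no surviving reason for another control, and I am quite confident in the calibration. She should assign 0.90 to the state with closed nucleotide-binding domains and begin the survey as proposed.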